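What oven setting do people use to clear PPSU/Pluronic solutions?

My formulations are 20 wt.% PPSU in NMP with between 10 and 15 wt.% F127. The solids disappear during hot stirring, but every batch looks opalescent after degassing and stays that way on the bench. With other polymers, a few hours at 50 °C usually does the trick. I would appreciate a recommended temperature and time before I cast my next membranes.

Use a freezer. Heat promotes demixing in this system, and your compositions remain two-phase anywhere between 20 °C and boiling, so no oven setting will help.

After degassing, put the tightly closed bottle at about −16 °C, and don't worry if it gels. Overnight is a starting guess, so go longer if haze survives. Let it come up to room temperature by itself before opening. You should get a clear, pourable solution that is metastable: it takes a while to separate again. Cast during that interval, without warming the solution, glass or blade.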